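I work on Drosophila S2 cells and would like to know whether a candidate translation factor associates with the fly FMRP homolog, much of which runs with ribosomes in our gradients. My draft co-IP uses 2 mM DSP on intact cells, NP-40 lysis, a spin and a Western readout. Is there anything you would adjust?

Start near 10 µM DSP for 30 minutes at room temperature. Millimolar doses can drive most FMRP bait into the pellet, and a few halvings won't reach the likely 1–10 µM window. Test 0, 0.5, 1, 5, 10, 25, 50 and 100 µM, then quench, lyse and spin. Blot equal cell equivalents of both fractions, reduced, for bait and a known partner. Keep the highest dose before either pellet-to-supernatant ratio clearly exceeds its untreated value. Applying this range to flies is an extrapolation, so also compare partner recovery without DSP.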